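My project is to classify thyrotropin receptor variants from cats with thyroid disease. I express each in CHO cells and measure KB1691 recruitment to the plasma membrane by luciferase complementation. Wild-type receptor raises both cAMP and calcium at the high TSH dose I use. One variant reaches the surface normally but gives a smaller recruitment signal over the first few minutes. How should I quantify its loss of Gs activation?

First establish that Gs is what it lost. KB1691 can also report a Gq/11-dependent signal, and your calcium response suggests that pathway is active. At the plasma membrane this contribution tends to be early and short-lived, so a variant defective only in Gq/11 coupling could look just like yours. Seeing cAMP shows that Gs is engaged, but says nothing about the sensor's specificity.

For both wild type and variant, preincubate cells with the Gq/11 blocker YM-254890 at 1 µM for 30 minutes at 37°C, and keep it there until the last reading. Prepare a parallel set with matched DMSO. Each set needs TSH wells and vehicle wells, read for 5 minutes before addition and 30 minutes afterward. Convert to fold over baseline and subtract each set's own vehicle mean.

The blocked traces are your Gs measurement. If the deficit persists there, report the variant's integrated response as a fraction of wild type. If it disappears, suspect reduced Gq/11 signaling.

Support for this approach comes from HEK293 cells and other receptors, so let your paired traces decide. A p63RhoGEF recruitment sensor can verify Gq/11 activation and blockade in your cells.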